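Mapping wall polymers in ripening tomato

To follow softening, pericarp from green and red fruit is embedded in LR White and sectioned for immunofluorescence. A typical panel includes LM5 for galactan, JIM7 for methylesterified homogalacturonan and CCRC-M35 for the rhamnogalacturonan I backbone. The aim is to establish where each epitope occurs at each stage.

This panel calls for two buffers. The 500 mM NaCl customary for mouse CCRC antibodies can weaken labeling by rat LM and JIM antibodies, imitating pectin loss or a faulty secondary. Process the rat antibodies separately, with washes and secondary dilution in 10 mM potassium phosphate, pH 7.2, containing 100 mM NaCl. Because this practice derives from limited experience in Arabidopsis, verify it on adjacent fruit sections at both concentrations, with equal exposures and positive and no-primary controls. Specific signal that recovers at 100 mM identifies salt as the cause.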